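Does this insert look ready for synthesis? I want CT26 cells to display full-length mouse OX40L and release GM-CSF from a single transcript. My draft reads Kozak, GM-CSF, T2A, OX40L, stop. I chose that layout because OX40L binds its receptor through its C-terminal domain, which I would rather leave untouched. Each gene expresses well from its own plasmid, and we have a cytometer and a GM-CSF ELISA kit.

Move OX40L to the front. It is a type II membrane protein, and putting one after a secreted protein and 2A can nearly abolish its surface display. The cytokine can still come out normally, so your ELISA would give no warning.

Your concern is reasonable, since T2A leaves about twenty residues on the upstream product and only a proline on the downstream one. However, a native binding domain is useless if it never reaches the surface. Here is how I would proceed.

1. Start full-length OX40L immediately after the Kozak sequence. Keep its signal anchor, add no signal peptide, and delete its stop codon.
2. Add T2A in frame and accept the extracellular tail.
3. Finish with GM-CSF, including its own signal peptide and a stop codon.
4. Order your original layout too. Transfect each version alongside a mixture of your two existing plasmids, keeping total DNA mass equal.
5. About two days later, measure OX40L by flow cytometry on unpermeabilized cells and GM-CSF by ELISA of the medium. Drop any layout that loses either protein.
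6. Test what remains in a T-cell co-culture. If stimulation is weak, run an immunoblot for uncleaved fusion protein.

Even with good expression, activity may be severalfold below that of separate plasmids, possibly because of the tail. I would not abandon a construct for that alone, because a weaker co-culture response need not mean weaker activity in animals.

The reason for building both versions is that the evidence is narrow. It rests on 4-1BBL with IL-12, using T2A in one cell line, so it is only a starting hypothesis for your pair. The mechanism is also unknown, although the upstream signal peptide may engage the translocon in a way that disturbs ligand insertion. Do not count on a furin site to rescue your draft, as that remains untested.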